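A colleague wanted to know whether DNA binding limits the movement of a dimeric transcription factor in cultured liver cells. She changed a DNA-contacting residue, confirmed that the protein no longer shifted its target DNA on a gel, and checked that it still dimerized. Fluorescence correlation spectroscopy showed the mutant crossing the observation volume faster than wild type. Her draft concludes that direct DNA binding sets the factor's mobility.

Verifying the binding defect was necessary, but the conclusion is premature. An intact dimer may also have lost its grip on chromatin-bound cofactors, which would shorten its transit time too. She should immunoprecipitate both versions and compare the amount of endogenous cofactor per recovered factor in replicate samples. If association falls, these measurements cannot separate the two explanations, and she needs a substitution that abolishes DNA binding while sparing the cofactors. Agreement with a second, similarly verified mutant would strengthen the claim, because blots cover only the partners tested.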